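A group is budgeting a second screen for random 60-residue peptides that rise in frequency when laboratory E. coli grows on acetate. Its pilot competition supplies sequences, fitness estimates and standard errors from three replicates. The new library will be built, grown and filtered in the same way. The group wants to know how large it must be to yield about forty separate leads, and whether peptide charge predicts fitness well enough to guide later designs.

The budget depends on the probability q that an independent, detectable insert rises. Each original insert can acquire mutations during propagation, leaving m distinct but nearly identical sequences. Because these relatives inhabit the shared stock, they can pass read thresholds and recur in every replicate.

Suppose relatives share their founder's outcome y, which is 1 for a hit and 0 otherwise. With N = Σm sequences, the sequence-level rate is Σmy/N, and its variance is q(1 − q)Σm²/N². The effective sample size is therefore N²/Σm². If one family holds a fifth of the sequences, as can happen, this is below 25 however long the table is. Counting each of F families once gives variance q(1 − q)/F, so we must recover the families.

1. Count mismatches between all pairs, including constant flanks. Use edit distance for unequal lengths.
2. Plot the distances. Independent residues with frequencies p match with probability Σp², so unrelated inserts differ at about 60(1 − Σp²), or 56, positions. Near matches imply kinship.
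3. Run single-linkage clustering over many cutoffs and choose one within a stable range. Lacking one, inspect alignments and report how the cutoff affects the answer.
4. Tabulate sizes and hits by family to expose any dominant founder.
5. Represent each family by its member with the greatest w = 1/SE², since choosing the fittest rewards noise. If H representatives rise significantly, estimate q = H/F with a binomial interval. Report N and F.
6. Regress fitness on charge with a family random effect. For R², use family means Σwx/Σw weighted by Σw. Singletons shrink mixed-model residuals, so confirm using representatives alone.

Expecting forty leads requires about 40/q detectable families. Repeat this at both interval limits, and scale up the pilot accordingly. Filtering probably favors less harmful peptides, so q does not describe all inserts, and a lead has only beaten the pool average.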